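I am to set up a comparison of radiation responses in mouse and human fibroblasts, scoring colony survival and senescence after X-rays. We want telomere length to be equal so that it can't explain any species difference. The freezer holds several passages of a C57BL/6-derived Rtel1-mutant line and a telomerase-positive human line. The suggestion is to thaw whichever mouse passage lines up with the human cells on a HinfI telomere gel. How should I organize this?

Above all, I must choose the passage by sequenced repeat length. In these mouse fibroblasts, mean HinfI fragment length lies roughly 10 kb above the sequenced median, whereas the human gap can be about half that. Cells that line up on a gel can thus have mouse repeats shorter by something like 40%. Only one pair of lines underlies that figure, so I won't use it as a conversion factor. Still, a mismatch like that would leave in place the very variable we mean to remove.

1. I'll extract high-molecular-weight DNA from the human line and several mouse passages, including earlier ones that look too long on a gel. I need 10–20 µg each, or 1–10 µg if I multiplex.

2. I'll have them all read by NanoTelSeq. This long-read method measures the repeats directly and picks up very short telomeres that pulsed-field gels miss.

3. I'll arrange each sample's reads from longest to shortest and keep those whose length exceeds the running median telomere length plus 100 nucleotides. That limits the bias from truncated reads.

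4. I'll select the mouse passage with the median nearest the human one, and inspect the short end of both distributions too. I'll describe the cultures as matched by sequencing, since the method's absolute accuracy hasn't been pinned down with known-length standards.

5. I'll irradiate cells as close as possible to the sequenced passages. Gels will do for watching for substantial shortening within the mouse line during expansion.

There is a cheaper route, which is to regress mouse mean fragment length on denatured telomeric signal from equally loaded lanes and subtract the intercept. But that subtraction is unvalidated as a repeat measurement and can push short telomeres almost to zero. It can't support a claim of equal lengths across species.

I'll book the sequencing first and the irradiator afterward. If no passage matches, I'll treat telomere length as a remaining difference between the cultures.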